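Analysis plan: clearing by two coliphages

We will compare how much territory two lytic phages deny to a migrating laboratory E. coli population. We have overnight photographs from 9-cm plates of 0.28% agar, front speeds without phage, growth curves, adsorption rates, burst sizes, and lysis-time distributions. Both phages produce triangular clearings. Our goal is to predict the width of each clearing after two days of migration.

Our primary outcome will be late gap width at the front, measured on large plates. Extending the triangles could greatly overstate clearing, because unused attractant can draw the flanks back together while a narrow infection continues forward.

1. We will passage leading-edge cells until migration speed stabilizes, so that faster mutants do not deform the fronts.

2. We will inoculate 24-cm plates near a corner, place phage about 2 cm ahead, and overlay mineral oil. Each phage will be titrated, since the dose needed for transport can differ a thousandfold or more.

3. We will image for about 48 hours and subtract consecutive frames to separate front movement from later lysis.

4. We will classify transport as steady only when gap width plateaus and infection speed equals front speed. Gaps still changing at the wall will be reported as unresolved, and infections left behind as failed transport.

5. We will build a reaction-diffusion-advection model with L ≈ 1/CV² sequential infection stages, where CV is the latent period's standard deviation divided by its mean. Nutrient R and attractant a will be separate fields. These choices are essential, since either a single exponential stage or a merged resource can falsely keep the sector open.

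6. With f = R/(R+K), where K is the growth half-saturation constant, lysis rate will be ηf and burst size 1+βf. Here η and 1+β are the values in abundant nutrient. This prevents excessive clearing behind the front.

7. Infected cells will consume and swim without dividing. Drift will be χ∇ln[(1+a/a₋)/(1+a/a₊)], with chemotactic coefficient χ and sensing limits a₋ and a₊. Phage reactions will switch off smoothly below one virion per grid cell.

8. We will fit χ and bacterial diffusion to front speed, check successive outlines, and predict a different inoculation layout without refitting. We will also vary infected cells' responsiveness, since the need to retain most of it rests on simulation alone.

Conclusions will apply to days on uniform agar and exclude resistance evolution and temperate phage.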